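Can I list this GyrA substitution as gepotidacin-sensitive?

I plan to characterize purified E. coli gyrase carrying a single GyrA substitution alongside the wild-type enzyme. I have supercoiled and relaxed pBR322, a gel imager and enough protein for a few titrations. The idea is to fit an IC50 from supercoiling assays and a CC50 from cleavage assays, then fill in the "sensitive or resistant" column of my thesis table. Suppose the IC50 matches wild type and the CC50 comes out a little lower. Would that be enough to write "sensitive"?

Best answer: First compare how much DNA each enzyme cleaves at saturating drug, as a percentage of input with its drug-free background subtracted. That net plateau can reverse your call.

A resistant variant of E. coli gyrase can show no rise in IC50 or CC50 with gepotidacin while its maximal drug-induced cleavage drops roughly eightfold. CC50 misses this because it marks the halfway point of each enzyme's own curve, however low that curve is. IC50 measures inhibition of catalysis, so it cannot supply the missing information. Your lower CC50 would not show hypersensitivity either, since a nearly flat curve gives a poorly constrained midpoint.

1. Set up both enzymes at 100 nM holoenzyme with 10 nM negatively supercoiled plasmid.
2. Titrate gepotidacin from 0 to 25 μM, including a drug-free lane for each enzyme, and incubate for 20 minutes at 37 °C. Check that both curves level off.
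3. Trap the cleavage complexes, digest the protein and run the gel as usual. Quantify nicked plasmid, because gepotidacin induces only single-stranded breaks.
4. Calculate percent cleavage as 100 × nicked DNA / input DNA.
5. For each enzyme, subtract its drug-free percentage from its percentage at saturation.
6. Plot both curves on the same axis without scaling either to its own maximum, and put the net plateau beside IC50 and CC50 in your table.

A low plateau probably means that the drug traps fewer complexes, although a less active enzyme or preparation could account for part of it. In that event, a sensible extra control is to match the enzymes for drug-free catalytic activity and compare net cleavage at saturating drug again. A gap that persists argues against a merely weak preparation.

Write "sensitive" only if potency and net plateau are both largely preserved. If the plateau has collapsed, enter it as evidence for resistance.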